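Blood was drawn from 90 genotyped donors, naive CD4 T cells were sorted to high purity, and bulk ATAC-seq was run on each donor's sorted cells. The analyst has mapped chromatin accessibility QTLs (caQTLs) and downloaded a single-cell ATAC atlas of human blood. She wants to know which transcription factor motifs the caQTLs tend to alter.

A motif change affects accessibility only where its factor acts. If a fraction f of caQTLs lies there, with an excess disruption rate d over controls, the pooled excess is roughly f × d. Mixed tissue makes f small for cell-type-specific factors. The remedy is to restrict both caQTLs and controls to each cell type's atlas regions.

These libraries, however, contain one sorted cell type, so restriction would barely raise f. Run the usual pooled Fisher's exact test per motif, comparing disruption between all caQTLs and tested, non-associated peak SNPs, and correct across motifs.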